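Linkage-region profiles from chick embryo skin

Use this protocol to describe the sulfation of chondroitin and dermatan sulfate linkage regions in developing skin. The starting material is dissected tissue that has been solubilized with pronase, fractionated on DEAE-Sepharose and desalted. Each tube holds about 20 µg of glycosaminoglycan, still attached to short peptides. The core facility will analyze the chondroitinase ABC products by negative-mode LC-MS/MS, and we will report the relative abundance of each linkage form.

Tissue DNA and RNA accompany the chains through DEAE and can inhibit chondroitinase. Going straight to the lyase may therefore leave mostly octasaccharides, even overnight, and a hexasaccharide profile would describe only a minority of the sample.

1. Run a small pilot digest without cleanup. It provides a baseline, which matters because the sparse evidence for inhibition comes from culture medium.

2. Incubate the main sample with benzonase at 37 °C for two hours. The buffer is 50 mM Tris-HCl, pH 8.0, plus 2 mM MgCl2 and 1 mM CaCl2. Give this step priority, since it destroys the likeliest inhibitor.

3. Examine any plentiful nonsulfated oligosaccharides in the pilot alongside fragment spectra of chondroitin and hyaluronan standards. If they come from hyaluronan, give each 20 µg tube 300 mU of Streptomyces hyaluronidase every hour for four hours and continue overnight. This leaves chondroitin intact while reducing a possible competing substrate, though the benefit is less certain.

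4. Heat to stop the enzymes, and rinse on an ultrafilter that retains the chains. Add chondroitinase ABC only after the small fragments have been washed away.

5. Look for a series of serine adducts at 993.2809 + 379.1115n + 79.9568s Da, so that unfinished products remain visible. Begin with zero to four surplus disaccharides (n), variable sulfation (s) and optional sialic acid (291.0954 Da). Shorten the series once spectra are confirmed.

6. Compare remnant lengths in aliquots differing only in nuclease treatment, merging charge states, adducts and sulfate losses. Well-cleaned material can give roughly nine-tenths hexasaccharide.

7. Inspect the released sugars at m/z 458.06, where monosulfated disaccharides carry one charge and disulfated tetrasaccharides carry two. Accept the digest if tetrasaccharides make up less than about 1% of products and larger pieces are absent. Until then, do not attribute long remnants to development.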